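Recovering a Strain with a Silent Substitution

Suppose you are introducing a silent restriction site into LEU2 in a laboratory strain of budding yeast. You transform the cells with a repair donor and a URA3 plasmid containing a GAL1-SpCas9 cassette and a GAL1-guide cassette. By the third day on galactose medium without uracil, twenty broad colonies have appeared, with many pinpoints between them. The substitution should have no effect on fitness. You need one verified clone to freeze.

Such a plate typically arises because the transformants no longer all carry the same plasmid. In some, the two GAL1 promoters have recombined, probably deleting part of the editing system while leaving URA3. These cells form broad colonies that are often unedited. Cells with the complete plasmid are held back by nuclease production and DNA repair, however innocent the substitution.

The pinpoints are therefore your best candidates. Keep the plate at 30°C until day four or five, then pick eight to twelve small colonies from uncrowded areas, noting their size before restreaking. Amplify the locus with primers beyond the donor arms, digest the product to detect the new site, and sequence only clear positives. Smallness raises the odds of an edit but cannot establish one. Its value also needs checking for each construct, so include several broad colonies if the vector is new to you.

Before freezing, cure the plasmid and grow the clone beside its parent. If it still lags, look for another cause, such as a petite mutation.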